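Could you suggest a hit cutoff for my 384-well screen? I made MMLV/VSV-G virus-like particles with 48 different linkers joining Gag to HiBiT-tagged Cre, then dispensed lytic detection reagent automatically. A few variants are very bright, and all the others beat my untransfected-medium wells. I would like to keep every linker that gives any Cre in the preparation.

Each well's light combines tag signal with background that MMLV/VSV-G particles can produce without HiBiT. Your medium wells miss that background, so even failed linkers may pass. Base the cutoff on about three independent, identically processed preparations carrying untagged Cre, read on the same plate. Measure p30 throughout and subtract buffer. Within the linear range, subtract from each variant the untagged reading scaled to its p30. Keep variants whose remainder exceeds three standard deviations of the untagged preparations at that input. Report the others as undetected above particle background.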